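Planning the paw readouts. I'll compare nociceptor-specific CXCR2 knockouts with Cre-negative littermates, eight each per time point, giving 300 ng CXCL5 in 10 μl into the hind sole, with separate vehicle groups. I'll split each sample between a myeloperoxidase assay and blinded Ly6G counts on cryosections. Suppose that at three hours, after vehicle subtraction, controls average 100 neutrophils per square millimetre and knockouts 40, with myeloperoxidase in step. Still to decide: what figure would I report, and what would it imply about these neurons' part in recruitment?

The obvious figure is (100 − 40)/100, a 60% reduction in recruitment, supported by myeloperoxidase. Unequal leakage of CXCL5 into blood could undermine that if it flattened the gradient in knockouts alone. However, I'm injecting 30 μg/ml, and even the whole dose in roughly 2 ml of blood would be about 200 times more dilute, before clearance. Both genotypes get identical injections, and any vascular difference caused by the deletion would itself be part of the neurons' effect. The reading holds. I'll report 60% fewer recruited neutrophils, with a confidence interval, implying that about three-fifths of CXCL5-evoked recruitment at three hours depends on nociceptor CXCR2.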